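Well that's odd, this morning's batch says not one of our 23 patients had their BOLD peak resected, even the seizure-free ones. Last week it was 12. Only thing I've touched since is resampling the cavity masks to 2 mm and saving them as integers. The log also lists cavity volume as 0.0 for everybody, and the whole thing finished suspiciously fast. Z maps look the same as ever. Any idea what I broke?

Your cavity masks are almost certainly empty, most likely because of the integer conversion. Resampling with interpolation produces fractional values, and casting to integers can truncate them, so even 0.9999 becomes 0. Empty masks would explain the zero volumes, the lack of resected peaks and the quick run.

Truncation often just erodes a 0/1 mask, so losing everything suggests that the interior values were all below 1. The other possibility is that the resampling used the wrong reference or transform and put the cavities outside the field of view.

To tell which, redo one patient, keeping the output as floating point, and run fslstats with -R -V on the original, that intermediate and this morning's mask. If the cavity survives until the integer step, it's the cast. If it's already gone in the intermediate, fix the reference or transform. If this morning's mask turns out to contain a cavity, check whether the script looks for a value of exactly 1 while the save has rescaled it to something like 255.

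Regenerate the masks from the originals with nearest-neighbour interpolation, using each patient's Z map as the reference so that the grids match. Binarise before saving as integers. For a mask running from 0 to 1, fslmaths resampled -thr 0.5 -bin cavity_2mm -odt char will do it. If you overwrote the originals, you'll need a backup or the source segmentations, because empty files can't be repaired.

Before rerunning, overlay a couple of masks on their Z maps and check that the volumes are within a few percent of the originals. You should get back to about 12, though a peak right on a cavity edge could switch at 2 mm. It's also worth making the script stop on a zero volume, so that an empty mask can never be scored as "not resected".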